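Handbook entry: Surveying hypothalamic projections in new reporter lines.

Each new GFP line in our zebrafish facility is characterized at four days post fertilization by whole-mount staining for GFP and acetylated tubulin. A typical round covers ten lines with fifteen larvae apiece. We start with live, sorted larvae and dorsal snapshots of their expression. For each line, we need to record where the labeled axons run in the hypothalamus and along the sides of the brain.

A quick survey of whole larvae could score a projection as absent when it is merely hidden by the eyes, jaw or gills. The brains must come out, but hand dissecting 150 after paraformaldehyde fixation would take over twelve hours. We release them in batches, using one tube per line.

1. Anesthetize the larvae and fix them in 2% trichloroacetic acid (TCA) in PBST, which is phosphate-buffered saline (PBS) plus 1% Triton X-100. Allow several hours at room temperature or a night at 4°C. This choice matters most, because TCA does not cross-link proteins and so probably leaves connective tissue more digestible.
2. Wash several times in PBST to remove the acid.
3. Rock in 1 mg/mL collagenase in PBS for 10–20 minutes to loosen the tissues. Watch throughout.
4. Wash repeatedly in PBST once bodies start separating, or at 20 minutes, because further digestion risks fragmenting the brains.
5. Swirl gently in a Petri dish of PBST to shed the eyes and bodies. Collect the brains, often with spinal cord attached.
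6. Block for one hour in PBST with 5% normal goat serum and 2% bovine serum albumin to limit background. Methanol and proteinase K are unnecessary.
7. Apply anti-GFP and anti-acetylated tubulin, initially at 1:1,000, overnight at 4°C. The GFP antibody is needed because native fluorescence is unreliable after TCA. Wash, then apply secondaries at 1:500 overnight at 4°C.
8. Mount in PBS in a well cut from layered electrical tape, so that sliding the coverslip rolls the hypothalamus into view.

The best collagenase type and temperature are unsettled. Try 10, 15 and 20 minutes at room temperature on spare larvae, count intact brains per larva, and check for continuous tracts and an attached hypothalamus. Keep paraformaldehyde and forceps for TCA-sensitive antigens, native fluorescence or bright-field anatomy, which TCA makes indistinct.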